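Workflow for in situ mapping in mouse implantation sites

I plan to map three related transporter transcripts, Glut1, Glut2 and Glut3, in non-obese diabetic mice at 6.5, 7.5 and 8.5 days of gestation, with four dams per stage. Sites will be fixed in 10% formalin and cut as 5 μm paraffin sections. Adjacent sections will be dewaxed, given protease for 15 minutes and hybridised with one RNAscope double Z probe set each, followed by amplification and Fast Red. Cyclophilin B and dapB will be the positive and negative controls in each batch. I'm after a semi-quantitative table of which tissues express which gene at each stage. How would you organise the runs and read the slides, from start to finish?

If my table turned out wrong despite good cyclophilin B and blank dapB, I'd first suspect something specific to the target probes, since those controls test neither their selectivity nor their performance. Could one Glut probe be detecting its relatives? To distort the table, several Z pairs would need to bind side by side on the wrong transcript. These genes have diverged considerably at the nucleotide level, the probes are screened against relatives, and a lone misbound Z doesn't support amplification. I therefore think this very unlikely.

The controls also wouldn't tell me that a section had missed a tissue. At 6.5 days the embryo is only a few hundred micrometres long, within a much larger decidua. Still, five consecutive sections span just 25 μm, so I can keep them comparable by locating the embryo first and recording missing structures as not sampled.

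I'd go ahead as planned. I'd fix separated sites in neutral buffered formalin for about 24 hours, embed them in a consistent orientation and cut serial ribbons, staining occasional sections with H&E to find the embryo. I'd assign consecutive sections to the three targets and two controls, at two or three levels where size permits. Four runs, each containing one dam per stage, would keep stage separate from batch. After dewaxing, I'd hold the kit's target retrieval, the 15-minute protease step, hybridisation, amplification and Fast Red development constant, then counterstain lightly, dry and mount without alcohol, which dissolves the product. I'd read controls first, requiring clear cyclophilin B signal and under one dapB dot per ten cells. Then I'd score decidua, ectoplacental cone, giant cells, extraembryonic ectoderm or chorion, visceral and parietal endoderm, and embryo separately: 0 for background, 1 for one to three dots per cell, 2 for four to nine, 3 for ten to fifteen, and 4 for more or for frequent clusters. My table would give the median and range across dams for each gene, tissue and stage.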